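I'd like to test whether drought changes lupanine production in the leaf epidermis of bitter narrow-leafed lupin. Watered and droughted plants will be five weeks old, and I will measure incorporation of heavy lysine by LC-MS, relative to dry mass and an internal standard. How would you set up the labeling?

Unequal water content won't distort your normalization, since you are using dry mass.

The difficulty lies in following one tissue's activity over hours. If you maintain it alone, isolation becomes a second treatment, which may overwhelm the one you care about.

Lupin epidermis loses nearly all its alkaloids within six hours in medium, for no established reason. Peels from both groups could thus read close to zero, and you would miss a real drought effect.

Instead, feed 5 mM labeled lysine in water through the petioles of whole detached leaves. Peel only as you harvest, freezing peel and remainder immediately, with at least three leaves per treatment at 0, 6, 10, 18 and 24 hours. Follow both labeled lupanine and percent labeling, paying attention to early samples, before much spreading or recovery from drought. Measure labeled lysine too, as thirsty leaves may take up a different dose. Before attributing any change to epidermal synthesis, compare lysine decarboxylase expression in fresh peels and remainders from both groups.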